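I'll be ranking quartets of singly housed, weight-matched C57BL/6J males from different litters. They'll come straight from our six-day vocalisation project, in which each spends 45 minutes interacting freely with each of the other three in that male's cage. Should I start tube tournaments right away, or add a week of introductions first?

Separately caged animals raise the question of whether there is any relationship for a quick contest to detect. When the tube is their sole meeting place, ranks can stay unsettled for a week, probably because territorial experience is missing, although not all labs find this.

Your mice won't be missing it. By the end of the recordings, every pair will have met on both home territories, which amounts to a full resident-intruder round robin. Further introductions would duplicate it.

Start the tournaments right away, keeping the same quartets. Run two round robins a day for at least seven days, and confirm as usual that outcomes repeat above chance and ranks hold across four round robins.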